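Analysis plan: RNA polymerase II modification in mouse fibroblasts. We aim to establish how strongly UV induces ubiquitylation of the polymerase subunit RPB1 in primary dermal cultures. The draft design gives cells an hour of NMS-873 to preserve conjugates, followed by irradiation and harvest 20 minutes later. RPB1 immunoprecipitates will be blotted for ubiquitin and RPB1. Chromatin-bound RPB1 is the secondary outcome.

The conjugates in these samples will arise from a rapid burst that draws on free ubiquitin. An hour of p97 inhibition, like proteasome inhibition, can strongly suppress such a burst, probably by stranding ubiquitin on older substrates. That loss can outweigh the conjugates preserved, so the design is amended as follows.

The primary estimate will come from inhibitor-free cultures, lysed under denaturing conditions with nuclease digestion. A short time course will set the harvest. Secondary arms will receive vehicle, NMS-873 beforehand, or NMS-873 at irradiation, each with an unirradiated partner. Addition at irradiation is unvalidated and will be kept only if it outperforms vehicle.

For each lane, we will divide ubiquitin signal by recovered RPB1, then by the same ratio for unirradiated vehicle. Chromatin binding will be reported separately, because a protein can accumulate there while carrying less ubiquitin.

Evidence for suppression comes from human DDB2 and XPC, and laboratories disagree. We will therefore check XPC ubiquitylation and free ubiquitin in our cultures. Loss of both would support general depletion.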